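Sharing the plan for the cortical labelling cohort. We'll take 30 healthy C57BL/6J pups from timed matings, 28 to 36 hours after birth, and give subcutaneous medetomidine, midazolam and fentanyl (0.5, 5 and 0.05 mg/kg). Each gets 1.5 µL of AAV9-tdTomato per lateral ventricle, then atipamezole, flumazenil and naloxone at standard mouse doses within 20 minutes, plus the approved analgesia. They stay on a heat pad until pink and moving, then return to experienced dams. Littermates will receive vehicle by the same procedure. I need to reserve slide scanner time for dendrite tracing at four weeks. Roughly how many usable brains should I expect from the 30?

Neonatal ventricular injection normally gives good survival, so a first estimate would be about 25 brains. The volume is within the usual range, AAV9 expresses well by four weeks, and experienced dams make rejection less likely. Dense labelling could complicate tracing, but that depends on titre and can be adjusted.

That survival estimate, however, comes mainly from cold or inhaled anaesthesia, where recovery needs no drug metabolism. The proposed mixture and its reversal use adult doses. In adults, the liver and kidneys remove much of the anaesthetic while the antagonists are still acting. A day-old pup has immature drug metabolism, low renal filtration and fragile respiratory control. Reversal blocks receptors without removing the drugs, and naloxone and flumazenil are short acting. Their clearance may also be slower in pups, but there is no assurance that it slows enough to match.

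Being pink and moving on the pad therefore shows only that reversal has begun. Sedation could return in the nest, where a pup that breathes poorly or stops suckling soon becomes cold and hypoglycaemic, and may be abandoned or eaten. Good mothering cannot make a sedated pup feed. Vehicle littermates would share this risk, so deaths in both groups could be misread as injection injury.

Heavy delayed loss over the first day or two is thus a serious possibility. As written, a cautious planning figure is about ten usable brains, and almost none is plausible. The mechanism is credible, but that number is a low-confidence judgement.

The better plan is to agree a switch to brief isoflurane with the veterinarian, keeping the approved analgesia, and to run one small litter first, following milk spots, weight and survival for 72 hours. If those pups thrive, reserve scanner time for roughly 24 brains.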